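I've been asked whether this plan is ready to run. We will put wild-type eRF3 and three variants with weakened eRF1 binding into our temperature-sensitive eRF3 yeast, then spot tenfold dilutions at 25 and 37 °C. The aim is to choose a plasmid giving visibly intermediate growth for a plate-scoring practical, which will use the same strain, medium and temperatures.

The host protein is switched off but possibly still there, and an idle protein can keep partners occupied. Resident eRF3 might outcompete the weak binders for eRF1, making them seem less capable than they are. With self-assembling proteins, a resident can also mask defects. Results vary among labs, so any claim about the variants' own function would need checking after depletion.

But we are making no such claim. We need to know how this strain grows with each plasmid, and any competition on my plates will also operate on the students' plates. It can't make my choice wrong.

The plan is ready. I'll include the usual empty vector and pick the plasmid whose growth falls clearly between that and wild type.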